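Whose error does an error score measure? Software that aligns brain slices to an atlas is often graded against an expert's hand-placed landmarks. Her misplacements enter the score too, so good software can look poor until it is tested separately on simulated slices. A total with two sources exaggerates whichever one gives it its name.

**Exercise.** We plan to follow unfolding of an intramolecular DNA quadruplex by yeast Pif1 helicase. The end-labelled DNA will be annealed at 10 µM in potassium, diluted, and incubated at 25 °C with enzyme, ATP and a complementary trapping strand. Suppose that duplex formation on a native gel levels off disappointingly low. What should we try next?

**Solution.** Before adding enzyme, notice that a product is standing in for one starting material, so anything else yielding it gets counted too. Potassium may also assemble quadruplexes from several strands. Like the expert's slips, their unfolding would swell the score. Even this modest yield could arise with the intramolecular form untouched, though Pif1's preference here needs testing.

No simulation is required, because the gel separates the sources. Identify the intermolecular band, typically slowest and weaker after lithium annealing. Express every band as a fraction of its whole lane. From the intramolecular fraction m, calculate unfolding as 1 − m(t)/m(0), and credit Pif1 only if m falls further than with trap alone.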